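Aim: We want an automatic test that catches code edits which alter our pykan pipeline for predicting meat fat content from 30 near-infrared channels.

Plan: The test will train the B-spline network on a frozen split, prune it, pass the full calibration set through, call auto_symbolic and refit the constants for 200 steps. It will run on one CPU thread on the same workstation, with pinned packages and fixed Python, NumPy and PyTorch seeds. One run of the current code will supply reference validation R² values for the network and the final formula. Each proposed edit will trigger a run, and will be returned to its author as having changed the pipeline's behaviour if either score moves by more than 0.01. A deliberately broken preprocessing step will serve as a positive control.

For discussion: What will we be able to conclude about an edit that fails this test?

A failure will tell us that two runs gave different scores. To blame the edit, we need to know that unchanged code would have given the same score again, and one reference run cannot tell us that. The broken preprocessing step shows only that the test can fail.

We have removed most familiar sources of variation. The frozen split fixes the samples, one CPU thread avoids parallel changes in summation order, and the packages, machine and random draws are held constant. Seeds do not govern everything inside numerical libraries, though. Pykan obtains spline coefficients by least squares when it initialises and updates its grids, and PyTorch's default CPU solver for this can return different answers to identical calls, particularly for nearly rank-deficient problems. Spline intervals containing few samples can create such problems. Whether this affects our pinned version is something we have yet to establish.

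Tiny differences would be harmless if they stayed tiny. However, our 30 near-infrared channels are likely to be strongly correlated, so many networks will fit almost equally well. Pruning then applies a hard threshold, and auto_symbolic chooses among functions that may be nearly tied. A rounding difference that grows during training could remove another edge or select another function, and 200 steps of refitting constants cannot undo that choice. We should therefore expect the formula's R² to be more fragile than the network's, and a movement above 0.01 is plausible. Even with perfect repeatability, a harmless edit that reorders arithmetic or consumes an extra random number could set off the same chain.

As planned, then, we could not conclude that a failing edit had changed the pipeline's behaviour, still less that it had made it worse. We can be sure the control is missing, although we cannot yet say how often false alarms would occur.

Before returning anyone's edit, we should run the unchanged code about twenty times in fresh processes and compare both scores. If they repeat exactly, a failure can reasonably be attributed to the edit changing the computation. If either wanders by anything approaching 0.01, that score should remain advisory until we have found and removed the source of variation.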